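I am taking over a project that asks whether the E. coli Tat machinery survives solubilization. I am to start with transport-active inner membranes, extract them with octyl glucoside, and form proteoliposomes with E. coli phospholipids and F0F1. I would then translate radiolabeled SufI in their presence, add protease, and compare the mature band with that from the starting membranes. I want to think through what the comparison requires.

A band appears in this assay when SufI crosses into a vesicle, where protease cannot reach it. It shifts to mature size only if its signal peptide is also cut off. In extract-derived proteoliposomes the peptide stays on, so the proposed scoring would miss successful transport. I must total all protected SufI.

The larger problem is that there would be almost nothing to total. However active the starting membranes are, their octyl glucoside extract yields vesicles with too little of the glycolipid MPIase to work. I would wrongly conclude that solubilization destroys Tat.

So I'll get purified MPIase first and put it into liposomes with diacylglycerol. One volume goes into four of proteoliposomes, leaving each additive at 5% of phospholipid. After freezing, thawing and sonicating three times, I'll extrude through 0.4 µm pores. My controls will be a diacylglycerol-only fusion, twin-lysine substrate, protonophore, a Tat-free extract and digestion with detergent.

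If the supplemented vesicles protect SufI above those controls, even entirely as precursor, I'll conclude that the machinery survived.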